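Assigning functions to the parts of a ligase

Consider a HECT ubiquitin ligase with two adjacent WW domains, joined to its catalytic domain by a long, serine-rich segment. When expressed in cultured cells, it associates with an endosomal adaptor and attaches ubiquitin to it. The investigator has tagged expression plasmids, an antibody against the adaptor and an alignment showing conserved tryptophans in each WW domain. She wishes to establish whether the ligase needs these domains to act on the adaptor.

The customary experiment replaces the conserved residues with alanine, but it can make a dispensable domain look essential. The damaged domain stays attached and may misfold or obstruct its neighbours. Trimming the enzyme to its catalytic core can mislead in the same direction, because the discarded linker may contribute to binding.

Begin instead by removing both WW domains at the edges of their predicted folds, leaving the serine-rich segment and everything else intact. Assess binding by co-immunoprecipitation. Assess modification by pulling down tagged ubiquitin and blotting for the adaptor. Include wild type, empty vector and a catalytically inactive ligase, since endogenous enzymes supply background.

The possible outcomes carry unequal weight. Activity retained at similar expression establishes that the domains are unnecessary in this assay, even if a point mutant fails. Lost activity remains ambiguous until other boundaries have been tried and folding or self-ubiquitylation has been checked.

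Evidence for this hazard is limited and comes largely from qualitative overexpression blots. Running the deletion beside the point mutant tests whether it affects a given enzyme.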